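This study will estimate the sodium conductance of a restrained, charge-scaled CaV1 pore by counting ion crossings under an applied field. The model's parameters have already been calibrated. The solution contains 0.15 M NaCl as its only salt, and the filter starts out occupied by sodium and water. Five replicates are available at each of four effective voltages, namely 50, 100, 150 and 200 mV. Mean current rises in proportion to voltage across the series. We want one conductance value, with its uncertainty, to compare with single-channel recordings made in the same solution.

We will use all four voltages in a standard current–voltage fit. Runs near 200 mV become misleading when the aim is a Ca²⁺/Na⁺ ratio in a mixture, because the calcium block that keeps sodium out can fail in a strongly driven simulation. This system contains no calcium, so it has no such block to lose. The quantity we want is the single-salt conductance, and its proportional response has been observed directly over the range in use.

For each replicate, current will be calculated as I = Nq/t, where N is the net number of complete crossings, q is the unscaled sodium charge and t is the time analyzed. We will fit a line through the origin against effective voltage, weighting points by their precision, and take its slope as the conductance. Resampling replicates within each voltage will supply a 95% interval.

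The 200 mV runs stay in the fit, where their larger counts improve precision. No further simulations are needed, and the result will be reported as sodium conductance in calcium-free solution.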